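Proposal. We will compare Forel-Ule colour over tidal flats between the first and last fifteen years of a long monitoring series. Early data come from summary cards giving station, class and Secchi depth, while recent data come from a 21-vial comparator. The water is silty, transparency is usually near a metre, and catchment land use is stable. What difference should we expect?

Review. The measuring range is known at only one end of this comparison. If an older method topped out sooner, it would have understated high values, and the two periods would differ even in an unchanging system. Your silty water probably often belongs in the high classes, so you may see apparent browning with no real change. For illustration, class 16 water recorded as 11 would later seem to gain five classes.

The scale is made of two sets, Forel (1-11) and Ule (12-21), and the cards may silently reflect Forel alone. Check the unfiltered data year by year for classes of 12 or more at Secchi depths up to about 2 m. If they are nearly absent early but common in comparable recent samples, the early years are probably capped. Discard that whole period, without waiting for documentary proof, and move your first window to where Ule classes occur regularly.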